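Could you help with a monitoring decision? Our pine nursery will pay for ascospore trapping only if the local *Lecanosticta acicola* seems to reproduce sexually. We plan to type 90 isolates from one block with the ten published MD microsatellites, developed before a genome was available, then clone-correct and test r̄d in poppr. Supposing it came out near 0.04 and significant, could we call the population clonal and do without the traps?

Repeated sampling of one clone is the usual objection, but your clone correction covers that. I would look instead at your treating ten assays as ten places in the genome, when their designers couldn't see where they sat.

Whenever two measurements partly read the same thing, they agree for reasons unrelated to the process being studied. A test that shuffles them separately destroys this built-in agreement, and so finds the real data surprisingly orderly. For you, the measurements are markers, and any that share DNA will be inherited together however freely the fungus mates. That raises r̄d, and could persuade you to leave a sexual population unmonitored.

Your panel has two such pairs. In the reference assembly, MD11 lies inside MD1, and MD6 overlaps MD10 by 66 nucleotides, so you have at most eight independent loci. Two fully redundant pairs, out of the 45 that ten equally variable markers make, would add about 0.04. That is a calculated figure, and the real contribution may be smaller, but it could account for your whole result.

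So keep either MD1 or MD11, either MD6 or MD10, and the other six, favouring those you score most reliably. Redefine the genotypes from these eight, check that the genotype accumulation curve levels off, and only then clone-correct. Run `ia` with 999 permutations, and repeat with the other member of each pair. If significance appears only when both members are included, it points to redundant markers and gives you no grounds for dropping the traps.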